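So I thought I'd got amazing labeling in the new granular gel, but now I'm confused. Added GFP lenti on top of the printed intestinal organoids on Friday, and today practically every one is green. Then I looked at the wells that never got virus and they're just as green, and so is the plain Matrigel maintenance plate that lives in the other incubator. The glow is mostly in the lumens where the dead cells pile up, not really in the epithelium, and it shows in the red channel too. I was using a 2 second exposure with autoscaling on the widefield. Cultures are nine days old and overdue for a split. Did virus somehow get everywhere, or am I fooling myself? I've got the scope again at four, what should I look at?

You're almost certainly seeing autofluorescence from dead cells, and nothing here suggests the virus spread. Luminal debris in overgrown intestinal organoids glows in both green and red, and a 2 second autoscaled exposure makes it look brilliant. Your untreated wells and maintenance plate confirm it.

There could still be real labeling underneath, so at four:

Turn autoscaling off and swap into phenol red free imaging medium if you have it. Set the exposure on known GFP cells if available, starting around 100 to 300 ms. Otherwise, adjust until the epithelium in an untreated granular gel well is barely visible. Then use identical exposure, illumination and display limits for treated and untreated wells, capturing green, red and brightfield.

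Focus on the wall and buds, especially in organoids near the top of the gel. Real GFP will appear as individual cells or patches that are brighter than the control, with no matching red signal. Allow at least 72 hours after adding virus.

If it's ambiguous, use a confocal, or dissociate a treated and an untreated well for flow with a viability dye. If it's negative, include freshly broken fragments transduced in suspension as a positive control next time. If only those label, check dose, print depth and gel preparation. Matrigel mixed 1:1 with 0.5 wt% alginate microgels can let lentivirus through where plain Matrigel won't, though that's less certain for intestinal organoids or other granular gels.

Split the maintenance plate today, but image the printed wells before disturbing them.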